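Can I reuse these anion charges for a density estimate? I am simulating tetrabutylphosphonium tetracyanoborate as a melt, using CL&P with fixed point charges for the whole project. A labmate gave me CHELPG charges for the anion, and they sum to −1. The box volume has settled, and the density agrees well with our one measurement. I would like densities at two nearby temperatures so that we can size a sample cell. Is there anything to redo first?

CHELPG is the conventional choice, and its weakness with this anion appears when Drude particles are added. In CL&Pol, it can make tetracyanoborate cluster and slow diffusion about four to seven times. The remedy there is atomic dipole moment corrected Hirshfeld charges, with only cation–anion Lennard-Jones terms scaled.

Your project uses fixed charges throughout, so there are no induced dipoles to trigger that failure. Keep your labmate's values. Equilibrate at constant pressure at each temperature, divide the box mass by its mean volume, and estimate the uncertainty by block averaging.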